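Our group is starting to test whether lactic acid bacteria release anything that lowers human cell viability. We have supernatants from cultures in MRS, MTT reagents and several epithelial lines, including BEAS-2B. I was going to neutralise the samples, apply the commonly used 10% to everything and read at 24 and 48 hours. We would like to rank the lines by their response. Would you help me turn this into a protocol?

Build the protocol around how much plain MRS each line can take. Expect BEAS-2B to lose about half its signal at around 3% after one day, although H69 cholangiocytes reach that point only near 30%. A universal 10% could therefore rank your lines by broth tolerance, even after neutralisation. Matched controls cannot repair this, because ratios between badly damaged wells are unreliable.

First, adjust uninoculated broth to the pH of your samples. Plate every line with the medium and density you will use later, and prepare separate plates for each time, since tolerance falls with longer exposure.

Second, make 4% broth from 80 µL plus 1,920 µL of cell medium. Carry 1 mL into 1 mL of fresh medium six times, ending at 0.0625%, and repeat with supernatant. Do not trim the low end, as BEAS-2B may be usable only below 1%. Add concentrations approaching 40% for hardy lines.

Third, convert absorbances to viability with 100 × (treated − blank)/(untreated − blank). A drop of at least 30% is cytotoxic, but your working maximum should be stricter. Choose the most broth that still leaves about 90%.

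Fourth, within that range, estimate the bacterial contribution as supernatant viability over broth viability at the same dose. Draw both curves relative to untreated cells. Where they overlap, no additional toxicity has been shown.

Finally, rank the lines at a concentration where all of them tolerate the broth. Treat any 10% wells as a reference only.

Should that allow too little exposure, collect the material held back by a 10 kDa filter and dilute it in RPMI. This suits vesicles and large molecules but sacrifices small metabolites.

The evidence for these tolerances is slim, the harmful ingredient is unknown, and culture conditions may matter. Repeat the titration whenever you change cells or broth.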